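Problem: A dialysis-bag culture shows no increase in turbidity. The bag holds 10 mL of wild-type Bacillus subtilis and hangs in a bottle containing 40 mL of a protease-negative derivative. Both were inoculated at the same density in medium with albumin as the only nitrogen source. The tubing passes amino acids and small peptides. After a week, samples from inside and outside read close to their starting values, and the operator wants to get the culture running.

The usual first move is to fit more permeable tubing. Yet poor transfer would hardly explain why the wild type fails beside its own enzyme. More likely, the outside cells are draining the digestion products, leaving producers to pay for protease with too little food to multiply.

1. Confirm that the recipe contains no directly usable nitrogen. This explanation requires growth to depend on the enzyme.

2. Count the whole bottle as one population. Multiply density by volume on each side, then divide non-producer cells by all cells. Equal densities here give 40/(40 + 10) = 0.8, enough to halt measurable Bacillus growth on protein.

3. Restart with producers in the 40 mL and non-producers in the bag. The fraction becomes 0.2. This is the change most likely to restore both strains.

4. Hang a bag of producers in sterile medium. If they now grow, dilution into the bottle cannot alone explain the failure.

5. Run both placements with glutamate. Both strains should grow, and failure points toward the inocula or apparatus.

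6. Keeping producers in the bag, adjust densities to give fractions of 0, 0.1, 0.2, 0.5 and 0.8, each at several albumin concentrations. This separates ratio from position. It also tests whether the rule holds for you, since labs disagree across organisms, and some mixtures equal or exceed pure producers.

7. For static bottles at 30°C, initially allow nine days on albumin and three on glutamate. Continue until each mixture levels off, even if controls finish earlier. Clear cultures may still contain living spores.

8. Plot total yield against starting fraction, looking for a steep decline. Also divide the final non-producer fraction by the initial one. This relative fitness can exceed one even while the culture as a whole does badly.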